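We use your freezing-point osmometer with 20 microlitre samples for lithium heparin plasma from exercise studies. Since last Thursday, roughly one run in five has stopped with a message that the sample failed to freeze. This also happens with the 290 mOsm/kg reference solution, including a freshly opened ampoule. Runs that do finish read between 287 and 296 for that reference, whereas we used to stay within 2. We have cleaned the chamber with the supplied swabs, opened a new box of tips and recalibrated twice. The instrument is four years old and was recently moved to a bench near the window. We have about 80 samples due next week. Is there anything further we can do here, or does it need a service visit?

It will probably need a service visit, so book one now, but two things are worth trying first. Failures with fresh reference rule out your plasma, and the wider scatter points to unstable cooling or freeze initiation.

- The new location is the likeliest cause, especially if the move came just before Thursday. Sun, draughts, a radiator or blocked vents can all upset cooling. Return it to the old bench, leave about 15 cm around the vents, clear any dust and check that the fan runs. Let it stabilise for an hour, then recalibrate, since the last two calibrations may be unreliable.
- Sample delivery comes next, as new tips won't fix a worn sampler. If yours has a plunger wire, replace it and check its setting against the manual. Look for a full, bubble-free 20 microlitres each time, and make sure the chamber is dry between runs.
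- If neither helps, suspect the freeze trigger, temperature probe or cooler, which need an engineer. A missing or weaker click at the usual freezing point suggests the trigger, while slower cooling suggests the cooler or fan.

After those changes, run 20 reference replicates. If all freeze and read within your usual 2 mOsm/kg, go ahead with samples in duplicate and a reference every ten samples. Any freeze failure or continued scatter means keeping the visit. Send us the serial number, exact error message and those readings, and ask about a loan unit for next week.

Please don't run study samples until it passes, even by repeating the failures, because a 9 mOsm/kg spread is as large as many exercise effects. Recheck anything measured since Thursday. Separated plasma can be kept tightly capped in the fridge for a day or two. For longer delays, borrowing time on a hospital laboratory's osmometer is preferable to freezing, which can shift readings. Keep each participant's samples on one instrument with the same storage history.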